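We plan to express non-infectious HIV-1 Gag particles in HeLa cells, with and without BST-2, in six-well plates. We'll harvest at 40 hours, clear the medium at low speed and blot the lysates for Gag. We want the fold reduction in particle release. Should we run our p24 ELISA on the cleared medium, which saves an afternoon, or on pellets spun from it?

Your readout responds to more than the thing you want to count. Any such total overstates its target, especially where the target is scarce. Preparations of yeast respiratory complex I show this: a contaminating enzyme consumes the same substrate, adding modestly to a healthy preparation's rate but supplying nearly all of a dead mutant's.

Your ELISA detects capsid protein both inside and outside particles. BST-2 tethers particles but probably lets free antigen go, so the restricted sample could be inflated most, making restriction look weak.

Use the pellets. Most of the p24 left under restriction may be non-pelletable, and a 5–8-fold difference in medium can correspond to roughly 20–40-fold in particles. Results differ between labs, so check this in your cells. Save some cleared medium, spin equal volumes of the rest at 23,000 g for three hours, and assay input, pellet and supernatant. Confirm that the last two amounts add up to the first, since a lost pellet exaggerates restriction. Report the pellet ratio, adjusted for cellular Gag, and regard the ratio in medium as a probable lower bound.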